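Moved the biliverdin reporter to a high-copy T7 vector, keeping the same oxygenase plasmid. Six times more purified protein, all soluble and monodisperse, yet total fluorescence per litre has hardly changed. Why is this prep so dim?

Most of the new prep is almost certainly apoprotein. You increased reporter production sixfold, probably without increasing biliverdin supply, so about the same amount of chromophore is spread over six times as much protein. The apo form can be perfectly soluble and monodisperse.

To confirm, compare absorbance spectra of the old and new preps. The ratio of the far-red peak to A280 should have dropped roughly sixfold. The old prep may not be fully loaded either. If attachment is covalent, estimate occupancy by denaturing intact-protein LC-MS as holo/(apo + holo), the holo peak being about 583 Da heavier.

Then add a tenfold molar excess of biliverdin from a DMSO stock to an aliquot, keep it dark at room temperature, and read fluorescence on diluted samples after an hour and again overnight, alongside a biliverdin-only blank. If loading is slow and the protein is stable, try 24 hours at 37 °C.

If fluorescence climbs, treat the whole prep, remove free pigment by affinity repurification, desalting or gel filtration, and remeasure loading, as mostly apo material may not saturate. You could recover several times your old fluorescent yield. Include about 0.5 mM TCEP beforehand if the protein has been stored, since the attachment cysteine must be reduced.

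Some reporters load poorly after purification. If yours does, or you need nearly full loading, rebalance the next expression before topping up with biliverdin.

- Slow reporter production, since longer culture alone may not let loading catch up. Compare your usual IPTG concentration with one tenfold lower, typically 0.05 to 0.1 mM, at 18 °C, and harvest after 20 to 24 hours. Your T7 vector may need less still.

- Add 0.5 mM 5-aminolevulinic acid and 50 to 100 µM iron at induction to support heme synthesis.

- Induce the oxygenase about an hour earlier if it has a separate inducer. Check that the two plasmids have compatible origins and different selection markers, too.

Compare these in 50 mL cultures, scoring both fluorescence per litre and the absorbance ratio. Adding biliverdin to the fresh lysate is another good option, and the old vector remains a sensible fallback if you need better-loaded protein with little effort.

In the less likely event that the absorbance ratio is normal, dilute to a peak absorbance below 0.05 and remeasure, because the inner filter effect can make a concentrated sample look dim. For future comparisons, quantify the reporter by its chromophore peak, since A280 counts the dark protein as well.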